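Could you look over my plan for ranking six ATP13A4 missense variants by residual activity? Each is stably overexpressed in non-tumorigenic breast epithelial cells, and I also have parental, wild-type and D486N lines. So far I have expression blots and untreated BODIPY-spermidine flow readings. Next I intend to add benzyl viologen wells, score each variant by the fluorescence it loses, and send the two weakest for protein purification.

Change the score before choosing anything to purify. Although benzyl viologen inhibits native uptake in some cells, expect it to leave your overexpressers about as bright as vehicle does. Even wild type could score near zero, and you would be ranking noise.

Use the uptake competitor methylglyoxal bis(guanylhydrazone), known as MGBG, for your blocked wells. Expose every line to 10 µM MGBG or vehicle for 30 minutes, add 1 µM BODIPY-spermidine for two hours, then wash and measure. Monitor survival, as active ATP13A4 sensitizes cells to MGBG.

Rank the variants from background-corrected vehicle means:

Relative activity = (variant − D486N)/(wild type − D486N).

Then confirm that MGBG shrinks each active variant's excess over D486N, comparing treated with treated. Keep that as supporting evidence, because inhibition may be incomplete and could differ among variants. Support for this blocker comes from one overexpression background, so first try both compounds on your wild-type line.

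Finally, consult your blots. Low uptake with normal expression makes a variant a good candidate for purification, whereas low uptake with little protein may simply reflect abundance.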